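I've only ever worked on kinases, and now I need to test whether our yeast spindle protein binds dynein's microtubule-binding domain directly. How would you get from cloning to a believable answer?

I'd purify both proteins, test them by pull-down, and confirm with a solution measurement. The main difference from a kinase domain is that this domain's conformation depends on how the two helices of its stalk align, and four residues can switch that register.

- Clone strong and weak microtubule-binding versions as seryl-tRNA synthetase fusions, since your protein may prefer one. For strong binding, graft budding yeast Dyn1 3097–3220 directly onto the synthetase's own coiled coil. To keep the native stalk, instead use 3019–3309 with a K3077C/A3250C disulfide and no reducing agents. For weak binding, use 3015–3309. Give the spindle protein a different, cleavable tag.
- Express in E. coli overnight at 16 to 18°C, then purify by affinity and gel filtration, keeping the fusions at pH 8.0. Move to yeast or insect cells if the spindle protein aggregates or needs phosphorylation.
- Design alone doesn't guarantee the state, so confirm that the strong-binding fusion co-pellets with taxol-stabilized microtubules more tightly than the weak one. Expect a Kd near 1 µM for the graft.
- Incubate immobilized bait with 1 to 20 µM partner in 50 to 150 mM salt, wash briefly, and look by Coomassie. Include empty beads and the synthetase alone, then swap bait and prey.
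- Measure a Kd by calorimetry if protein is plentiful, or by thermophoresis if it is scarce.

Leave microtubules out of the interaction test, because two proteins that bind them independently will pellet together.

I'd believe reciprocal, saturable binding that is lost with a mutation that preserves folding. If the pull-down is negative, measure depletion from the supernatant without washing, then try the whole motor domain, both without nucleotide and with ATP plus vanadate, before giving up.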